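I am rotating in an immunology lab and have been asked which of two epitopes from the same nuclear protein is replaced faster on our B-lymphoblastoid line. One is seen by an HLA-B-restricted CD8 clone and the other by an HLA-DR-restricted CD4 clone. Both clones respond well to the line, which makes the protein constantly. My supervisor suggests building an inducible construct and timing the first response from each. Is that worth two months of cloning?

You can use the line you have. Induction could unfairly delay the DR epitope by days while its source protein builds up. Instead, erase recognition of both epitopes with acid and time their return. Class II can be stripped too, so never use it as an acid-resistant control.

After a PBS wash, give the cells a full 20 minutes on ice in 0.131 M citric acid/0.066 M Na2HPO4 at pH 3.1. Neutralise in plenty of complete medium, wash thoroughly, and return them to culture next to an untreated flask.

Harvest both flasks straight away, several times that day, and daily thereafter. Stop presentation changing with 10 minutes in 1% paraformaldehyde, followed by 10 minutes in 0.2 M glycine and washing. Test each clone overnight, within the rising part of its peptide titration. Plot treated divided by untreated interferon-gamma, first subtracting the response to antigen-negative cells from each.

Compare the curves only if both start near zero. Experience covers few epitopes, so check survival and confirm that added peptide restores stimulation.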